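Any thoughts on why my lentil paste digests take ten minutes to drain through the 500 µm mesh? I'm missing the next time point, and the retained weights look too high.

Most likely the mesh is blinding. Lentil cells, starch and skins form a cake that holds back liquid and fines, which explains both the slow drainage and the high weights.

Dilute each sample in about five volumes of cold saline and pour it gradually onto a prewetted sieve. Then move the sieve gently up and down in a tray of saline for 30 to 60 seconds, with the mesh submerged. Rinse with a fixed volume, drain at a tilt for one minute and blot the underside. Don't push material through, as that breaks particles.

If a cake still forms, the sieve is probably overloaded, so halve the load or put a 1 or 2 mm sieve above it. If even clean water sits on the mesh, wash it with detergent to remove residue.

To check, rinse one of your usual retained fractions under liquid and reweigh it. A big drop with cloudy washings confirms trapped fines. Little change suggests genuinely coarse, hydrated material, so compare dry weights after a night at 105 °C.

To protect your schedule, use one tube per time point, stop the reaction on time and sieve later that day. For gastric samples, raise the pH to about 7 and put them on ice, which also slows any salivary amylase.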